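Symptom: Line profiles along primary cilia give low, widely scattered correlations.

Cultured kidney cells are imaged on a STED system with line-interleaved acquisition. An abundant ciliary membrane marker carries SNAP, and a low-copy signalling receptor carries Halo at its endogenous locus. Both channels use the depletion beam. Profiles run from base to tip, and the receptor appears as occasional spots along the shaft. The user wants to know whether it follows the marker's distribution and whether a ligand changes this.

Likely cause: The receptor channel is too sparse to correlate. Only some tags carry dye, and each small STED spot samples few molecules and photons. The spots establish that the receptor is in the cilium, but their pattern is largely chance.

With independent noise, observed r ≈ true r × √(q1 × q2), where each q is the real fraction of that channel's profile variance. A nearly clean marker paired with a receptor profile that is three-quarters noise loses about half the correlation. A ligand that simply brings in more receptor can then appear to improve colocalisation.

Remedy:

1. Reassign the tags, which matters most. Put Halo on the membrane marker, since it generally labels more densely than SNAP, and put GFP on the receptor.
2. Image the marker by STED with a permeable dye such as silicon rhodamine. Record GFP with depletion off, either beforehand or on interleaved lines, and check registration.
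3. Pilot the condition with the least receptor. The preference for confocal GFP rests on observed signal quality in yeast, so check that your own profiles are reproducible and above untagged background.
4. Keep the Halo-tagged receptor line to confirm location by STED. Return to dual STED for correlation only if both profiles are densely labelled and reproducible. Repeat frames reveal photon noise but cannot reveal unlabelled molecules.
5. Trace each cilium in the STED channel, sample both intensities along the trace and calculate Pearson's r.
6. Report the distribution beside receptor intensity and compare it with shifted profiles. Treat that baseline cautiously, because a cilium is not a closed ring.
7. Compare mean receptor intensity at the base, shaft and tip, since one coefficient hides redistribution. Exclude overlapping cilia.
8. Match culture time and cilium length between groups.

Limit: The result describes co-distribution at roughly 250 nm. Near-zero values from very dim cilia do not establish independence.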